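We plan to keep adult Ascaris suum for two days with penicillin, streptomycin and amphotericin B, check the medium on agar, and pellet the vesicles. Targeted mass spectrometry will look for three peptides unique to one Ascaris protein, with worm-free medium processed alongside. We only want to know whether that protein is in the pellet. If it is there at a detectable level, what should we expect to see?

Best answer: Your plate check caught my eye, because it uses one growth condition to vouch for every microbe. Anything with different needs gets scored as absent. In gut worm cultures, mycoplasma can survive those drugs, leave agar blank and sediment with vesicles, adding particles and immune activity.

To mislead you, though, it must contribute to the signal that you interpret. A particle counter can confuse a bacterium with a vesicle, but you are identifying peptides that only the worm encodes. Mycoplasma could well be in the tube, and it still couldn't make them.

Expect all three peptides in the worm pellet and none in the blank. Confirm their retention times and fragment spectra as usual, and run the experiment as planned.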